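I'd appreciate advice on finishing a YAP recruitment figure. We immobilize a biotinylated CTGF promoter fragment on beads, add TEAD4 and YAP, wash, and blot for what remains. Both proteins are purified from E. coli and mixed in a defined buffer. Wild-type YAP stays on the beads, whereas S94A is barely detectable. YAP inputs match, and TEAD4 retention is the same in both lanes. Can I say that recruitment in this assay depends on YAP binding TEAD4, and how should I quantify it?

Yes, that reading is sound. S94A becomes ambiguous in cells or lysates, where the same surface also supports association with other partners, including SRF. There you would need to deplete TEAD with wild-type YAP present. Your reaction contains two bacterially produced proteins and DNA in defined buffer, so there is no SRF or other partner for the mutant to lose. Go ahead with the mutant comparison.

1. Check both YAP preparations on a stained gel, and spin out any aggregates before use so that you compare equal amounts of soluble protein.
2. Hold the DNA, beads and TEAD4 constant, and titrate wild-type YAP and S94A over the same concentration range. Keep incubation and wash times identical.
3. Include the routine background tubes, containing beads without DNA, at each YAP concentration.
4. Run the inputs and bound fractions together, and image within the detector's linear range. A dilution series of YAP on the same blot will establish that range and your detection limit.
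5. Subtract the matching background from each bound YAP signal, then divide by the TEAD4 retained in that tube. This corrects for differences in bead recovery.
6. Divide the corrected S94A value by the corrected wild-type value at each concentration. Where the mutant band is too faint to quantify, report an upper bound.
7. Repeat with independently prepared protein, and plot the individual values with their mean and spread. Describe the result as relative retention, since washing disturbs equilibrium and prevents a reliable affinity estimate.

If the difference holds across preparations, the legend can state that YAP recruitment to the TEAD4-bound promoter fragment depends on its interaction with TEAD4 in the reconstituted system. Show a representative blot next to the titration curves, including the input lanes and the retained TEAD4.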